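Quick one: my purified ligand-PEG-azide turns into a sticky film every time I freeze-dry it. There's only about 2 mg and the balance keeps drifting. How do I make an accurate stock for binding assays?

Skip the weighing and measure the concentration in solution. A sticky, hygroscopic film is normal for PEG compounds.

1. Dissolve everything in its vial in 600 µL of DMSO-d6, giving about 3 mM for a molecular weight of 1,000.
2. Run quantitative NMR with a 30 second relaxation delay, integrating a resolved ligand signal rather than the PEG envelope. Calibrate against an external standard, such as dimethyl sulfone, to keep your sample clean.
3. Use that solution as your stock, frozen in single-use, low-binding tubes, and match DMSO across assay wells.

If the ligand has a chromophore unaffected by the linker, UV with the parent's extinction coefficient also works. Both methods avoid errors from water and counterions.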